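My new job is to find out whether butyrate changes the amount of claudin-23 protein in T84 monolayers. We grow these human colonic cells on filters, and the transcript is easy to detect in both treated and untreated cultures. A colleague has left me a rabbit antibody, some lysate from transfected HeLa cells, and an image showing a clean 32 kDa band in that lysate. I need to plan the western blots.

It would be easy to cut a strip around 32 kDa, but I might throw my protein away with the offcuts. Native claudin-23 in T84 cells can run at about 130 kDa, probably because it stays in an assembly that SDS does not break. The HeLa band cannot tell me where the T84 band will be. Above all, I need to see the whole lane and find out which signal depends on claudin-23.

First, I will write down 130 kDa as the anticipated position and 32 kDa as the monomer reference. I will use a gradient gel and a transfer that cover roughly 15 to 250 kDa, then probe the membrane intact.

Next, I will test the antibody on claudin-null cells expressing claudin-23 or other claudins singly. That checks recognition and cross-reactivity.

Then comes the deciding experiment. I will run T84 cells carrying a non-silencing shRNA beside T84 cells carrying each of two independent claudin-23 shRNAs, confirming depletion by qPCR. Any band that weakens with both counts, regardless of size. One that holds steady is probably nonspecific, even at 32 kDa. Junctional immunostaining should weaken too.

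All cultures must be matched for confluence and differentiation, since claudin-23 rises as intestinal cells mature. Butyrate can itself affect differentiation, so I will track that when interpreting any change.

Finally, I will quantify the validated bands against total protein and report their observed masses with my lysis buffer, reducing agent and heating conditions.

If the band is high, apparent mass divided by monomer mass gives a rough subunit count, and 130/32 is about four. That would not prove a tetramer, because other claudins could be present and membrane proteins migrate oddly. I would call it a knockdown-sensitive band consistent with an SDS-stable oligomer. The evidence for this position is narrow, so my knockdowns must confirm it with our antibody and protocol.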